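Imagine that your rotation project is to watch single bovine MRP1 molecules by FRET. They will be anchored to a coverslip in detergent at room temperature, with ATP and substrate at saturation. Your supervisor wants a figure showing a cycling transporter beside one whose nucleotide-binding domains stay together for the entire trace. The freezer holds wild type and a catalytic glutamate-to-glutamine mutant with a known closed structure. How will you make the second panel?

Most of you will reach for the mutant. But a structure has no clock in it. In these conditions, that mutant stays closed for about half a minute on average, and so does wild type. Each snaps shut again within seconds, which is why a short movie flatters both.

So load three channels with untrapped wild type, mutant, and wild type plus 1 mM orthovanadate. Keep 5 mM ATP, 2 mM MgCl2 and 10 µM leukotriene C4 in all of them. Vanadate makes this protein more often closed. Whether it makes each closure longer is something you must measure.

Now give yourself time to see an opening. With photostabilized dyes, gentle illumination and 300 ms frames, you get roughly 100 seconds, sacrificing some fast events. Measure permanent bleaching separately from reversible drops and correct for it. Report molecules that never close, and keep them out of your rates.

Then compare occupancy and dwell time. Put the vanadate sample in your second panel only if it is mostly closed, clearly outlasts untrapped wild type and holds for the trace. Use the mutant just to show where the closed peak lies.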